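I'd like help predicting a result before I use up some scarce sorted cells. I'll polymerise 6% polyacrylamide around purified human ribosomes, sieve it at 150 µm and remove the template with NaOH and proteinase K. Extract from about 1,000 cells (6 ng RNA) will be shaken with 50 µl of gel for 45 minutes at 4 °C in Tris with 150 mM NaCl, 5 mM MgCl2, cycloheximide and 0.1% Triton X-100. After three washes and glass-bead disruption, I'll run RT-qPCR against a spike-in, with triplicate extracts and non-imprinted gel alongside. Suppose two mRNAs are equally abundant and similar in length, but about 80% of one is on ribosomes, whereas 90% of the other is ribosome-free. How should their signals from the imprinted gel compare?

Let's start with what can be captured. For every 100 copies, we have 80 on ribosomes for one message and 10 for the other. Magnesium, cycloheximide and cold should preserve that difference for 45 minutes, so ideal capture gives us eight to one.

Can we get those ribosomes into cavities? Polysomes won't travel through 6% gel, so we rely on imprints exposed by sieving. We have roughly 20 cm² of particle surface, which at a template concentration near 1 mg/ml would expose billions of sites, against roughly a billion ribosomes in the extract. A polysome needs only one ribosome to dock. Recovery may be partial, but that lowers both signals. To erase the difference, each bound copy of the mostly free message would have to be captured eight times better, and similar lengths give us no reason to expect that.

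Next we have background. Free mRNA can stick or remain in trapped liquid, but polyacrylamide binds little RNA, any carboxylates created by NaOH tend to repel it, and we wash three times. Background still compresses the ratio. If, for illustration, we recover 20% of bound copies and 1% of free ones, we get 16.2 against 2.9, or nearly sixfold. The non-imprinted gel estimates that contribution.

We should therefore expect a clearly stronger signal from the mostly ribosome-bound mRNA, probably severalfold and approaching eightfold with clean capture, or up to about three PCR cycles earlier. With only 6 ng of input, choosing reasonably abundant transcripts will keep the weaker signal quantifiable.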